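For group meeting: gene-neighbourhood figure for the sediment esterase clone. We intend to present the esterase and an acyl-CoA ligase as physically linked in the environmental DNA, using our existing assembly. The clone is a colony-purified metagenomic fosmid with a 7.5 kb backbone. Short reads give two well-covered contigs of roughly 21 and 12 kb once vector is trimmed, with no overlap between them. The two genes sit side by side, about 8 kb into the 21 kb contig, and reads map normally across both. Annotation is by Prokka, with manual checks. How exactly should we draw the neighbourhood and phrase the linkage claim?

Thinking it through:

My first concern is whether the break in the assembly touches the claim. The contigs total about 33 kb, and adding the backbone gives about 40.5 kb, which suits a fosmid packaged in lambda particles. That is consistent with one insert interrupted by a repeat or a poorly sequenced stretch, although it does not establish the gap size or how the contigs join. Both genes lie within one contig, so I need neither piece of information.

Vector trimming can create breaks or conceal a junction if sequence is cut out and the flanks are joined. But these genes are about 8 kb from the nearest end, and reads map normally across them, so a trimming artefact or misassembly there is unlikely. Colony purification and good coverage also argue against a mixture, and even two mixed clones would not undo a locally supported adjacency.

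Library ligation can join unrelated environmental fragments, and reads would faithfully reproduce that chimera. Still, the junction would have to fall precisely in the short interval between these two genes, and nothing here suggests that. Prokka supplies predicted functions, so the ligase should be called putative, but its labels do not affect physical position.

I am confident that the existing assembly supports the figure, and I would go ahead. I would draw the 21 kb contig as a single line to scale, with arrows showing gene direction, the two genes highlighted, and coordinates and a scale bar included. The 12 kb contig can be omitted or shown separately, labelled as having unresolved order and orientation. My caption would read, "The esterase gene lies adjacent to a putative acyl-CoA ligase gene on a 21 kb contig from a sediment metagenomic fosmid, with continuous read support across both, indicating physical linkage in the environmental DNA."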